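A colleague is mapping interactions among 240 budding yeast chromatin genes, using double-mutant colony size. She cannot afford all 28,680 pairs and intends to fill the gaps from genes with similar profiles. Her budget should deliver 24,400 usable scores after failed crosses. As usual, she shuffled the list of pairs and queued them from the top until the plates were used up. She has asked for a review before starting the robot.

Random scattering becomes a concern when half or more of a map will go unmeasured. With N genes at coverage f, two genes share about Nf² measured partners, and a small overlap probably makes their similarity unreliable. Crossing a random panel against every gene can then give better predictions.

Her 24,400 scores, however, cover 85% of the map. Two genes will share about 240 × 0.85², or 173, partners, which is most of a full profile. She is well above the roughly 60% coverage at which scattering is preferred, so her queue should stand. The work can proceed as follows.

1. Run the shuffled list, and confirm that the usable yield is close to the forecast.
2. Set aside a random sample of scores, say 500, for validation. Exclude them from every similarity calculation, feature and fit.
3. Rank each gene's neighbors by Euclidean distance over shared partners. Divide the summed squared differences by the number of partners before taking the square root, so that different overlaps are comparable.
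4. For each pair A–B, collect A's scores with the five nearest neighbors of B that were measured against A. Collect the corresponding five for B.
5. Add 25 scores between A's neighbors and B's neighbors, moving down both rankings wherever a score is absent.
6. Fit a linear regression on these 35 features using the measured training pairs, and apply it to the gaps. This generally does better than averaging neighbors.
7. Correlate predicted and measured validation scores. Inspect positive interactions separately, since they are much harder to predict than negative ones.

The coverage boundary is approximate, and experience varies among labs. If she has a comparable dense map, she can check the choice by repeatedly hiding 15% of it under each layout. Nothing in her plan calls for a redesign.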